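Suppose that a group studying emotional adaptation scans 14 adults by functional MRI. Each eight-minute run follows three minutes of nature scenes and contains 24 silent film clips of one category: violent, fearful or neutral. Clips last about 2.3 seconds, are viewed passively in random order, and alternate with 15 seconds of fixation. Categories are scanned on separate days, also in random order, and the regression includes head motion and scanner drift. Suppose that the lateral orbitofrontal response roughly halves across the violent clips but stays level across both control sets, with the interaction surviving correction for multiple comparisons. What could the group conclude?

Viewing was passive and gaze was not recorded, so the decline could in principle reflect people looking away from the violence. To halve the response, however, avoidance would have to build substantially through the run, in much of the group, while sparing the fearful clips. That is a poor fit to this task. Each clip starts from fixation and ends in about 2.3 seconds, so much of its content registers before a viewer can turn away. The urge to avoid unpleasant images also tends to be strongest early and ease with familiarity, which would work against the observed decline.

General fatigue or scanner drift should affect the control runs too, and random ordering prevents the strongest clips from consistently coming first.

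The group can reasonably conclude that the lateral orbitofrontal response adapts to repeated violent clips, falling by about half within eight minutes, and that this adaptation is selective relative to fearful and neutral material. The corrected interaction directly supports that difference, making this evidence of short-term neural habituation to viewed violence.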